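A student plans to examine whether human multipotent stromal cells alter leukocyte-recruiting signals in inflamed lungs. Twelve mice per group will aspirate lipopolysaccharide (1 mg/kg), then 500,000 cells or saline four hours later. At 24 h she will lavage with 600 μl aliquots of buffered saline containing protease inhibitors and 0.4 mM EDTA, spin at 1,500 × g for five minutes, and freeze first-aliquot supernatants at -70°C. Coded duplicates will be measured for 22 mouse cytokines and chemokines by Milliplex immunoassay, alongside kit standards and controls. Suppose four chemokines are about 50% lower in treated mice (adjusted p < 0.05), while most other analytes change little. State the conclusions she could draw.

She could conclude that stromal cell treatment roughly halves the lavage concentrations of four mouse chemokines at 24 h in LPS-inflamed lungs. This supports a selective reduction in leukocyte-recruiting signals in the airspaces.

The comparison rests on twelve animals per group, coded samples and p values adjusted for multiple testing. Because most other analytes changed little, a general difference in lavage dilution or sample degradation is a poor explanation.

Could measuring 22 proteins together have produced the difference? Shared assay conditions can make the absolute concentration of an analyte somewhat inaccurate, but each has its own antibody pair and standard curve, and both groups are measured in the same dilute fluid with the same reagents. An assay reading 20% low in both groups leaves their ratio intact. To create a twofold difference, interference would have to be strong, follow treatment and affect those four analytes while sparing most others. Nothing here suggests that, so the reductions can be taken as real.

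She should report each chemokine's fold change with its confidence interval and adjusted p value. The conclusion applies to this dose and time point, compared with saline. The results are consistent with the cells dampening leukocyte recruitment, although whether fewer leukocytes actually enter the airspaces, and whether the chemokines are made more slowly or cleared faster, are questions for further experiments.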